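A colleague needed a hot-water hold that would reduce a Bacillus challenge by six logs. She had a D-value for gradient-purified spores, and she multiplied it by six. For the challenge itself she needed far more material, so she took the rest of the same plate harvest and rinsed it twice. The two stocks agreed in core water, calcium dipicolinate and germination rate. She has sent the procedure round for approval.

The hold needs to be remeasured on the rinsed stock. Lightly washed spores die more slowly in wet heat than purified spores from the same harvest, particularly when grown on plates. Her three checks cannot rule this out, because all can stay unchanged while purification lowers resistance. Purely as arithmetic, a D-value 1.5 times the assumed one would turn her six logs into four. No general correction factor is established.

She should heat the rinsed spores in the intended liquid at the intended temperature, count survivors at intervals, and plot log10(N/N0) against time, where N/N0 is the surviving fraction. She should read the six-log time directly, since six times D applies only if the curve stays straight that far. After adding heating lag and a batch margin, she should verify the hold at the load's coldest point with enough rinsed spores to demonstrate six logs.

Evidence for the effect comes from a few strains, mainly at 90–93 °C. Heating her purified stock alongside, at the same count, would show its size for hers.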